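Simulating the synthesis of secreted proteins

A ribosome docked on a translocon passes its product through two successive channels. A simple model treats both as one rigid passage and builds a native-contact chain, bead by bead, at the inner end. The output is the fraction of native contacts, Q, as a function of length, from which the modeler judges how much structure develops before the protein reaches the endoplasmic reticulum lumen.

The time between beads must accommodate movement through the passage as well as folding. Accelerated synthesis may seem conservative, yet beads supplied faster than they disperse can apparently congest the channel and increase Q.

To select a rate, compute length-resolved averages and uncertainties from 30 to 50 independent trajectories, then repeat at one tenth of that rate. Use the fastest rate that reproduces its slower counterpart, and reduce it whenever surplus contacts appear. Evidence is limited and the threshold probably depends on channel shape, so a rate validated for the ribosome alone needs retesting.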